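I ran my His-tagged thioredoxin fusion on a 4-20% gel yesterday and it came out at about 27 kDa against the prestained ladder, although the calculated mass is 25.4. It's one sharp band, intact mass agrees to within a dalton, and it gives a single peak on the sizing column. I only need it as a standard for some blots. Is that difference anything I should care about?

No, that difference is nothing to worry about. An apparent 27 kDa for a 25.4 kDa protein is about 6% high, well within the usual 10% or so for SDS-PAGE. Prestained markers are only approximate, because the attached dye alters their migration, and proteins vary a little in how much SDS they bind. Your intact mass is the measurement to trust, and the sharp band and single sizing peak show that you have a clean preparation.

You can go ahead and use it as your standard, with a few habits that will keep the blots consistent:

- Record it as 25.4 kDa, running at about 27 kDa with this gel and ladder, so that nobody queries it later.
- Start with a dilution series of roughly 1 to 50 ng per lane to find your antibody's linear range, since a Coomassie-sized load will saturate the signal.
- If you are quantifying, measure the stock by A280 using the extinction coefficient for the whole fusion, and run the standards on the same blot as your samples.
- Freeze single-use aliquots and make dilutions in sample buffer, because very dilute protein is easily lost to tube walls.

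If your samples contain the protein without its fusion partner, expect their band to run correspondingly lower than the standard.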